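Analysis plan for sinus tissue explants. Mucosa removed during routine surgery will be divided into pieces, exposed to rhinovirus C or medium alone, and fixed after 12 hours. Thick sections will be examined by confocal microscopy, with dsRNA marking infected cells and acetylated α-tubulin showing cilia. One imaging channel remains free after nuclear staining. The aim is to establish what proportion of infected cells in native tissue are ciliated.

The free channel will carry FOXJ1. Infected FOXJ1-positive cells will count as ciliated even without tufts, and tubulin will be recorded separately as apical, dispersed or absent. In cultures, rhinovirus C can disperse apical tubulin while sparing FOXJ1, so scoring cilia alone understates the ciliated fraction. Findings differ between labs and may not extend to explants. We will therefore check whether untufted FOXJ1-positive cells are more frequent among infected cells than in matched mock tissue, and will question FOXJ1 stability if many infected tufted cells lack it.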